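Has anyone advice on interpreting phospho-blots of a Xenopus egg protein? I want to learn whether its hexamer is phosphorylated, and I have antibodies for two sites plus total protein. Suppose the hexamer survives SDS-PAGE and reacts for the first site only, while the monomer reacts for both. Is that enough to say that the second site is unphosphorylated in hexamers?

An SDS-resistant oligomer can display one phosphosite while hiding another. The fly Fused dimer shows pT158/S159 yet conceals pS482, though that needn't hold for your protein. To find out, cut out and elute the hexamer, leaving free monomer behind. Try storing it for 4 to 8 days at −18°C in 2× SDS loading buffer, which dissociates Fused. Run equal intact and stored aliquots, requiring hexamer and monomer respectively on the total blot. Increased second-site signal per protein indicates masking. Judge that site from the liberated subunits.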